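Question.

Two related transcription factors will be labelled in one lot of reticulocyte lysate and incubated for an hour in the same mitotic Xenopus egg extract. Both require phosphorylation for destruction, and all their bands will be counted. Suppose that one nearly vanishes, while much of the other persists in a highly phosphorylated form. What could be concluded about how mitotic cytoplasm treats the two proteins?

Model answer.

Both substrates come from a preparation that is assumed to perform a single reaction. Reactive conditions can affect other susceptible groups, however, and need not affect different molecules equally. In DNA footprinting, treatments aimed at guanine and adenine also cleave a modified thymine substitute, by an unknown route, while ordinary thymine is spared.

Here the lysate contains kinases as well as ribosomes, and may phosphorylate one factor more than the other. Where hyperphosphorylation protects, phosphates acquired during translation hasten escape from degradation in the extract. The persistent factor could thus look more resistant than it would from an unphosphorylated start. We could conclude that the preparations differ, but could not yet credit the whole difference to mitotic regulation.

To separate these explanations, split each translation and treat one portion with alkaline phosphatase on agarose for 30 minutes at 37°C. Pass all four portions through desalting spin columns to remove beads and free label. Inspect the inputs side by side, then assay them in one extract with equal lysate volumes. If treatment narrows the gap, phosphorylation in the lysate contributed. If the gap remains, that head start does not explain it.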